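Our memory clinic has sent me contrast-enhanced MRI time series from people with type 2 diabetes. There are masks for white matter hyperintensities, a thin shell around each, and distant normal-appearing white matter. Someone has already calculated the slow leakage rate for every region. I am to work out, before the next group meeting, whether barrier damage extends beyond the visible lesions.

What catches my eye is that these three tissues need not contain equal amounts of vessel wall. The leakage rate is a Patlak slope, PS, the product of permeability and surface. A shell could outpace distant tissue with perfectly ordinary walls.

So I need the intercepts too, which estimate plasma volume (vp). I will recover them from region-averaged curves once fluid voxels are excluded. Reports conflict over whether lesions and shells have more or less plasma than normal tissue, so I will look at ours and plot PS against vp.

If the regions overlap and follow similar straight trends, I can use `mmrm(PS ~ region + vp + us(region | id), data = d)`. The meeting should see regional vp, its coefficient, and contrasts with and without it, all with confidence intervals.

I must word the conclusion carefully. A remaining shell excess would only suggest leakier walls. Nor can I treat vp as surface, since diseased tissue may have fewer, wider vessels storing more plasma per unit area. Damage therefore remains possible even if adjustment removes the difference.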